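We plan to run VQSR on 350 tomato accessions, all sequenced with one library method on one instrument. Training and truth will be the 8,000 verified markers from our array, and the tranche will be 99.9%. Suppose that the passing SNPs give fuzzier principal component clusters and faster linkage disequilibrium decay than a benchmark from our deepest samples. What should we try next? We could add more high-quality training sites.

Best answer: Many people would blame mixed sequencing platforms, but you have one instrument and one library method. Look instead at how your positive examples qualify: they pass a separate assay, with no test of how they appear in these data. When a rule is obliged to accept nearly all its examples, the worst measured of them decide how lax it becomes, and errors of similar appearance probably get in with them.

Your tranche can give up only about eight markers. Several percent of real tomato array markers can fail basic quality limits in sequencing calls, which would mean hundreds here. The model would learn from them and reach down to keep them, so the fuzziness could be false SNPs that you might mistake for admixture. Adding good training sites leaves that obligation intact as long as the poor ones remain in the truth set.

The next thing to try is hard-filtering the markers themselves, using your callset's annotations. Extract their raw records and exclude any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Rerun on the raw callset with the rest as both training and truth. Then compare this run, the original and plain hard filtering, setting aside SNPs common to all three because they hide the differences. The cleaned run's remaining SNPs should come closest to your benchmark, although the evidence for that is limited. If noise persists, keep the cleaned resource and try a stricter tranche.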